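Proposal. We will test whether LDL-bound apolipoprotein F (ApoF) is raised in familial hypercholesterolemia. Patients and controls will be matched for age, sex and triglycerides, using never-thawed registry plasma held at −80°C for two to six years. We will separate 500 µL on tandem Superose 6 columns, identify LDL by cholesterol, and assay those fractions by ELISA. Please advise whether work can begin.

Review. Most readers would ask about freeze-thaw damage, which your never-thawed aliquots rule out. My concern is that cold is being trusted to preserve a biological state through a long delay. Cooling slows change without necessarily halting it, so the state of interest ebbs away. Neutrophils in refrigerated cattle blood, for instance, start dying within hours, making a healthy animal's white cells look feeble.

Your perishable state is ApoF's attachment to LDL. About a fifth is lost by six months at −80°C, and most with long storage. You could find almost nothing in either group and wrongly reject your hypothesis. A quick freeze-thaw test would not warn you.

Please revise before starting. The detached protein runs at about 96 kDa and must be counted with the LDL peak. Extend the ELISA through every fraction until past albumin, and draw boundaries at the valleys between the three ApoF peaks. Exclude the middle one, a 470 kDa HDL-associated pool that appears unaffected. Add storage time to your matching criteria, and make the endpoint reconstructed LDL-bound ApoF, defined as the sum of the LDL and 96 kDa peaks.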